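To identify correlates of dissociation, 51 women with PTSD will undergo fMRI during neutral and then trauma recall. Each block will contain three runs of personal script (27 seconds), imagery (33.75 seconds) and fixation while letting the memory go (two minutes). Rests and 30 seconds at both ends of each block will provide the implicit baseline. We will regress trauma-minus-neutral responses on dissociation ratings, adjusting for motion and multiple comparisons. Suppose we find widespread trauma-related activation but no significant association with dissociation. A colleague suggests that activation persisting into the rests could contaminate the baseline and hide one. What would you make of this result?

I would take the result as it stands: trauma recall produced widespread activation, with no detectable association between that response and dissociation. Baseline contamination is an unlikely explanation.

For carryover to hide an association, activity would need to stay near its recall level through much of the rest, or persist selectively in dissociating women by about enough to cancel their different response. Each rest lasts two minutes, twice the recall period and several times the roughly 20–30 seconds a haemodynamic response needs to settle. The opening and closing periods add further baseline, and any baseline error common to both conditions cancels in the subtraction. Some lingering emotion could trim the contrast, but the widespread activation indicates that recall remained well separated from rest.

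The finding should be reported as no significant association after correction, with effect estimates and confidence intervals. With 51 participants, it weighs against a very strong relationship in this task while leaving room for modest ones.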